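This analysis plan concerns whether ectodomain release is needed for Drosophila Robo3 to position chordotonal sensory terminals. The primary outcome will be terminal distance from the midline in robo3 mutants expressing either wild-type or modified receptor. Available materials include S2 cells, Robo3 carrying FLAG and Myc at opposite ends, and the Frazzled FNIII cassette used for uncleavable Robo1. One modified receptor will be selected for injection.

Candidates will carry small edits around Robo3's cleavage region, first mapped against truncation standards. Eligibility will require reduced fragment / (fragment + full-length) at matched expression, less soluble ectodomain, retained Slit and RPTP69d co-immunoprecipitation, and a wild-type rise in surface-biotinylated receptor / input upon RPTP69d coexpression.

The Frazzled chimera will serve only as a control, because in culture it remains cleavable and loses detectable interaction with RPTP69d, an enhancer of Robo3 surface levels. We will recheck this sparsely documented behavior. Unless a candidate qualifies and resists cleavage in neural tissue, phenotypes will not be attributed solely to shedding.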